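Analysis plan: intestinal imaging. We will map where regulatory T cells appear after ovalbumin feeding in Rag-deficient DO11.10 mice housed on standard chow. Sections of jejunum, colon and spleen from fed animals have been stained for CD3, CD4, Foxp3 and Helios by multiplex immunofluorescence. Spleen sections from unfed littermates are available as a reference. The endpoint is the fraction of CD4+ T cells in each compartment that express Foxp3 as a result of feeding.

Foxp3+ cells in these sections can arise without ovalbumin, probably through cross-reactive food or microbial antigens. Their share of intestinal CD4+ T cells can exceed wild type, although the thymus has essentially none and the spleen very few. We will therefore score unfed mice in every compartment, on both chow and purified diet, which lowers this background. Fed mice will be compared with tissue- and diet-matched controls. We will image thymus directly, since Helios, Neuropilin-1 and DNA demethylation cannot establish origin. Findings differ between laboratories, so our own sections will set the baseline.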